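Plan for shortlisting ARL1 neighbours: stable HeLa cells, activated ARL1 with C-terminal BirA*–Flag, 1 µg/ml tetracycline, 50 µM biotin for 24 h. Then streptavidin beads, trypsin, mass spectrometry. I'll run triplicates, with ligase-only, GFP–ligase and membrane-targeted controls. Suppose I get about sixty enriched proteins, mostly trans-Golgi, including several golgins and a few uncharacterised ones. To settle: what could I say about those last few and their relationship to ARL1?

The obvious reading is that the uncharacterised proteins are candidate neighbours of activated ARL1 at the trans-Golgi. They would have spent time within roughly 10 to 20 nm of the ligase during the 24 h of labelling, and their enrichment over all three controls argues against general stickiness or membrane association alone.

That reading would fail if the bulky tag sent ARL1 to the wrong compartment, where it labelled proteins it never normally meets. However, ARL1 anchors through its myristoylated N-terminal helix, which a C-terminal fusion leaves free. A substantially misplaced bait would also return a list dominated by ER, mitochondrial or other unrelated proteins. Mine would be mostly trans-Golgi and include golgins, just where ARL1 belongs, so mistargeting is not a credible explanation.

The first reading holds. I can shortlist these proteins as ARL1-proximal and probably associated with the trans-Golgi. Each could be a direct effector, a member of an effector complex or simply a resident of the same membrane patch, and calling one an effector would require showing GTP-dependent binding.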